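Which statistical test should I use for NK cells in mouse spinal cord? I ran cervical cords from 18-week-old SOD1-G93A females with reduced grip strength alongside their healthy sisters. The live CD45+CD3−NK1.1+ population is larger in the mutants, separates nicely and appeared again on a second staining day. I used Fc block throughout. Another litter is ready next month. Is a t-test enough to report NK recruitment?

NK1.1 is not confined to lymphocytes in symptomatic SOD1-G93A cord. Microglia and CD45-high F4/80+ myeloid cells can be positive too, and raised microglial Klrb1c suggests actual production of the protein. Such staining would survive Fc block and repeat nicely. No test on your gate can demonstrate recruitment of NK cells, or even of innate lymphoid cells generally.

Next month, add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. First identify microglia as CD45-intermediate CX3CR1+, then remove CD45-high cells positive for CX3CR1 or F4/80. Among what remains, count CD3−NK1.1+NKp46+CD49b+ cells, retaining CD11b+ ones and using CD49a to distinguish type 1 innate lymphoid cells. Run your statistics on those counts, with one value per mouse.

Some groups do find NK infiltration, so see what holds in your animals. Backgate your old population onto CD45 versus CX3CR1, and confirm any surviving increase with NKp46 in sections.

Until then, report more “CD45+CD3−NK1.1+ cells” and state that they may include microglia, macrophages and other innate lymphoid cells.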